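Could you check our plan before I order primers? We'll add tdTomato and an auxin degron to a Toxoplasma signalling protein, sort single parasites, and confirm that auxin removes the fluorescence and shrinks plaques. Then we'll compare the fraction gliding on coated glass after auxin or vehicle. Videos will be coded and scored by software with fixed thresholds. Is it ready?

Scoring bias would be most people's concern, but your coded, automated analysis covers that. I'd look at the large attachment present in both arms. Added bulk can disrupt molecular contacts, and a ratio won't expose damage shared by its two halves. Phosphopeptides bearing mass tags, for example, can be lost during purification while their between-sample ratios stay normal.

Your vehicle parasites could already glide poorly, making an important protein seem unnecessary. That happens with one kinase in Matrigel, probably because of tag size, but glass needs its own test.

Change the order to a linker, minimal degron and HA. Fluorescent fusions can lose their gliding response while passing both your checks. Sort on transient fluorescent Cas9, genotype, and blot after three hours of auxin. Across three biological replicates on glass, confirm that vehicle matches the untagged parent and that the parent ignores auxin.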